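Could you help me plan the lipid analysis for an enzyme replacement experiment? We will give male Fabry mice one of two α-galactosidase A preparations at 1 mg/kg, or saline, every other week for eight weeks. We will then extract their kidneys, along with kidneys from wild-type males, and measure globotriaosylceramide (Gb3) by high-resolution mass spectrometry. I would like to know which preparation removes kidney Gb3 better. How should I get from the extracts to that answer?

Divide the Gb3 into species with zero, one and two extra hydroxyls before you compare any groups. In male Fabry kidney on this regimen, the enzyme lowers non-hydroxylated Gb3 and leaves the other two classes essentially unchanged, for reasons nobody yet knows. Expect about half the total to remain.

That remainder can look alike even when kidney enzyme activity differs widely, so matching totals would not show that your preparations are equivalent. Suppose half the Gb3 were fixed and your enzymes left 10% and 20% of the rest. A twofold difference would appear as 55% against 60%.

1. Add an internal standard to each sample, and measure its protein content.
2. Acquire high-resolution positive-ion scans over m/z 750–1600, and assign protonated ions within 2 ppm.
3. Count ordinary d18:1/16:0 Gb3 as non-hydroxylated. For each chain composition, also look 15.9949 Da higher for one extra hydroxyl and 31.9898 Da higher for two.
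4. Quantify each species against the standard, normalize to protein, and sum each class for every mouse.
5. Express each class and the total as 100 × the mouse's value ÷ the corresponding saline Fabry mean. Divide each class's amount by that mouse's total to find its share of the residual.
6. Show the wild-type values too. Healthy kidney contains Gb3, so what remains is not necessarily all disease storage.
7. Regroup the species by chain length and unsaturation to check that persistence follows hydroxylation.

If the hydroxylated classes prove minor or fall with the rest, use the total. If much non-hydroxylated Gb3 remains, examine dose and delivery. If, as expected, the hydroxylated classes are substantial and unchanged, report them separately. It is not established that the split separates real preparations better, so try the non-hydroxylated sum as your first comparison, and present the total beside it.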